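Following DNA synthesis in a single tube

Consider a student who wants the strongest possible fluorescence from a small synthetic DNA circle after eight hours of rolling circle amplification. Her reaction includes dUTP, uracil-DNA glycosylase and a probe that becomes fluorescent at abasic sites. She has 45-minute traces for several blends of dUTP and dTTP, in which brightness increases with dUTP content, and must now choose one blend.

Each excised uracil offers one labeling site, so uracil-rich reactions brighten first. Their lead lasts roughly 100 minutes, and blends below about 2% dUTP finish brighter, possibly because widely spaced dyes quench each other less. Her short traces therefore point the wrong way.

She should test 0, 0.5, 1, 2, 10 and 100% dUTP at constant dUTP plus dTTP, record all eight hours, subtract the dUTP-free signal and select the highest endpoint. About 1% is a reasonable expectation, but the evidence is narrow, so each template and dye needs its own titration.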